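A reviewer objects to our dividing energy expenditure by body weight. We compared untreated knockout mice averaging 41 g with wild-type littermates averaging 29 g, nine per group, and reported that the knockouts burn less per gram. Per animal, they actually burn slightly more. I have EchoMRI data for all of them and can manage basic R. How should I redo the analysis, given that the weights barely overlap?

Reanalyze expenditure per animal by ANCOVA, with lean mass as the covariate. The reviewer is right, because fat burns relatively little, so dividing by weight makes obese mice look hypometabolic. If the extra 12 g is mostly fat, lean mass may also overlap well enough to solve your problem.

- Calculate one mean per mouse in kcal/day, excluding acclimation, and plot it against lean mass by genotype.
- Check the slopes with `lm(EE ~ lean * genotype, data = d)`. If they clearly differ, report differences at lean masses both groups share.
- Otherwise, use `fit <- lm(EE ~ lean + genotype, data = d)`. Get the genotype effect from `summary(fit)` and `confint(fit)`, and inspect residuals with `plot(fit)`.
- Add fat mass only as a sensitivity analysis, since it will track genotype closely and you have just 18 mice.

If lean mass also barely overlaps, no model can reliably separate genotype from size. Say so, and present the adjusted result as tentative. The best follow-up would be calorimetry in young mice before their weights diverge.

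In the revision, show the scatterplot, unadjusted values and adjusted difference with its confidence interval, and withdraw the per-gram claim. A nonsignificant result won't establish equal expenditure, since a deficit too small to detect here can still cause obesity. Check food intake per mouse too, as it may explain the weight gain.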